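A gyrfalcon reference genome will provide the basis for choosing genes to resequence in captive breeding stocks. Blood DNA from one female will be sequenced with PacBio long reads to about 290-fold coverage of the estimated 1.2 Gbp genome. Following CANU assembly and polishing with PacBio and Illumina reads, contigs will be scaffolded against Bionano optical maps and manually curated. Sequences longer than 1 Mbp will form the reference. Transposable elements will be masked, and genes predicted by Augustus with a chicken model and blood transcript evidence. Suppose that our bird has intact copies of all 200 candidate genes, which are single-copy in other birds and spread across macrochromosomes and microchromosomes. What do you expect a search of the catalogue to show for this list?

The 1 Mbp cutoff catches the eye, because avian microchromosomes are gene-rich, GC-rich and prone to assembling in small pieces. Could discarding short sequences remove much of the list? That would require a substantial fraction of single-copy DNA to remain in fragments, which is unlikely here. Long reads cope with high GC content much better than short reads, 290-fold coverage leaves ample depth in underrepresented regions, and the cutoff comes after optical mapping has joined contigs into larger scaffolds. Most microchromosomes span several megabases or more, and many have fused into larger chromosomes in falcons. The discarded material should be mainly repeats and redundant haplotype fragments.

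I expect the catalogue to contain nearly all 200 genes, at a rough estimate 90–95% or more, mostly as single copies and from both chromosome classes. A few may be missing or have partial models, through difficult sequence or imperfect Augustus prediction, and aligning the corresponding chicken proteins to the assembly should recover several of those. The reference is a sound basis for choosing resequencing targets.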